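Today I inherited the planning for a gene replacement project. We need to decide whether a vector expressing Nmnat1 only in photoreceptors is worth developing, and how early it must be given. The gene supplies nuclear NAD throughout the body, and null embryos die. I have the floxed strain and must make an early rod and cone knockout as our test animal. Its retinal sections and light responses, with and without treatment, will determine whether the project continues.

A photoreceptor vector gets a fair test only if the damage starts in cells it can treat. Ordering just "Crx-Cre" might bring me the 12-kb promoter line, which also deletes in pigment epithelium and brain. Any resulting whorls or systemic illness could persist despite a perfectly good vector, and we would abandon it for the wrong reason. Untreated light responses could look equally poor with either driver.

I will therefore order the 219-kb BAC-Crx-Cre and verify the construct. Before any dosing, I want a tdTomato cross showing recombined photoreceptors and spared pigment epithelium. Bipolar labeling matters too, since our vector would miss those cells.

Then I will breed Cre-positive flox/+ to flox/flox, confirm protein loss in sections, and compare knockouts with Cre-negative flox/flox littermates. Histology and electron microscopy on postnatal day 9, electroretinograms near day 15, and histology near day 17 should show how long treatable cells remain.

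Experience with this driver difference covers only one gene pair, so whorls, slow growth, or crooked teeth will send me looking for deletion elsewhere.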